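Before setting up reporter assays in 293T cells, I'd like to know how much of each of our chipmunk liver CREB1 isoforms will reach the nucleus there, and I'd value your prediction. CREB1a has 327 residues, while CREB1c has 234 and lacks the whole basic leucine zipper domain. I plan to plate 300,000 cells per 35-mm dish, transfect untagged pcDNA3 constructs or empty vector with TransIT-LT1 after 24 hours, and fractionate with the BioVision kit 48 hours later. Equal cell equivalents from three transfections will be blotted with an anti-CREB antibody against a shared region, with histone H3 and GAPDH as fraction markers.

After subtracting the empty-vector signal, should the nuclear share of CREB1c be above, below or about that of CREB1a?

The nuclear share of CREB1c should be below that of CREB1a. Expect CREB1a mainly in the histone H3 fraction, and much more of CREB1c alongside GAPDH, though the exact percentages will have to come from your blot.

The basic region of the bZIP domain carries CREB's nuclear localisation signal, and the domain also provides dimerisation and DNA binding. CREB1c therefore loses both its main import signal and its means of being held on chromatin. It also cannot be carried in by zipper pairing with endogenous CREB. At roughly 25 kDa it can diffuse through nuclear pores, so some may be nuclear, but it should not accumulate there as CREB1a does.

Overexpression in human kidney cells might not reproduce the distribution in chipmunk liver, but your reporter assays will use these constructs in 293T cells, so this is the distribution you need. CREB and the import machinery are highly conserved among mammals, and even if heavy expression leaves some CREB1a in the cytoplasm, it should remain clearly the more nuclear isoform.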